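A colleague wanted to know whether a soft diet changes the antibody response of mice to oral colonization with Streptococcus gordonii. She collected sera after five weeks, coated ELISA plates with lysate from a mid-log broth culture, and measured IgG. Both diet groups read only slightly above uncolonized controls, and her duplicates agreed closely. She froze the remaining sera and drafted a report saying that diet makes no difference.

The conclusion should wait until the sera have been tested against biofilm lysate too. This organism lives in plaque, while the coating represents free-floating cells. In pneumococcal carriage, antibodies tend to react more strongly with biofilm lysate, and broth lysate can conceal differences between groups. Close duplicates cannot reveal that antigens are missing. The evidence is limited even for pneumococci, so its relevance to this species needs a direct check.

First, she should establish that her strain forms a substantial biofilm, because a weak former offers little extra signal. She can stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve the dye in acidified ethanol, and read at 595 nm. If staining is poor, she should include a strong former.

As a starting recipe, she should dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. After 24 undisturbed hours at 37°C in 5% CO₂, she should discard the medium, wash gently twice with PBS, collect the attached layer in 1 mL PBS, and pellet it. A parallel broth culture is harvested at an optical density of 0.3–0.5.

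Both pellets need identical lysis. This species does not dissolve in bile salts as pneumococci do, so bead beating is suitable. After a BCA assay and a stained gel confirm matched protein, she should coat each lysate at 2 µg/mL in PBS overnight at 4°C. Every serum goes on both, titrated around 1:1,000 to avoid saturation, and uncolonized controls should stay low.

The revised report should give both signals and each mouse's background-corrected biofilm-to-broth ratio, flagging ratios whose denominator is near zero. It should also include oral bacterial counts, since diet could alter exposure. If the groups separate only on biofilm lysate, the original coating hid the difference. If they match on both, her conclusion is better supported.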